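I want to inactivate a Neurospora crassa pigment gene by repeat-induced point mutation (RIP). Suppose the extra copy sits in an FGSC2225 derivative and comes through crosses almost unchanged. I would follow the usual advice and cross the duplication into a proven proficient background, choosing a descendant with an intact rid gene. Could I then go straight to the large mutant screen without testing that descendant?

No, I need to see it perform RIP first. Moving the duplication is the first thing to try, but it does not guarantee success. FGSC2225 shows very little RIP in its native repeats, even with a proficient mate. A rid defect is probably responsible, yet my descendant will carry other parts of that background, and an intact rid sequence may not be enough. Nor can I count on a good partner to compensate.

I will take the descendant and a proven strain of the same mating type, each carrying the same duplication, and cross both to one proficient partner. From each cross I will sequence the duplication in 10 to 20 progeny that inherit it, looking for new clusters of C-to-T or G-to-A changes.

Similar RIP in both sets means the descendant is usable. Much less than in the control means it is deficient, and I will rebuild the duplication directly in the proven strain. RIP in neither tells me nothing, so I would rework the test. I will start the large screen once I have a carrier that passes.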